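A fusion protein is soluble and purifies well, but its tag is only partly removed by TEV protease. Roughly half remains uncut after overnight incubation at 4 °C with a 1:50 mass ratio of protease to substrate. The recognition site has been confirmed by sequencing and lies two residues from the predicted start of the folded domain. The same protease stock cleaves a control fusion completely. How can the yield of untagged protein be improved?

The site is most likely too close to the folded domain for TEV to reach easily. The most reliable fix is to insert about five flexible residues, such as glycines and serines, between the site and the domain, accepting that they will remain on the product.

Before recloning, a small test will show whether the present construct is usable. Digest aliquots at 1:50 and 1:10, at both 4 °C and 20 to 25 °C, and run samples on a gel after 2 hours, 6 hours and overnight. Then add fresh protease to see whether cleavage resumes. The results distinguish three causes:

1. If more enzyme, warmth or time increases cleavage, access is simply slow. Scale up the best condition, for example 1:10 for 3 to 4 hours at room temperature followed by a night in the cold. Check for precipitation, since the protein may be less soluble without its tag.
2. If cleavage stops near half regardless, some sites are probably buried in soluble aggregates or an oligomer. Run the fusion on gel filtration. Discard material in the void volume and digest the main peak, and express at 16 to 18 °C if aggregates are abundant. A well-behaved oligomer that resists cleavage needs the longer linker.
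3. If the control also cuts poorly when mixed into this sample, the buffer is inhibitory. Dialyze into 50 mM Tris pH 8.0, 150 mM NaCl, 0.5 mM EDTA and 1 mM DTT, omitting the last two if the protein needs metals or disulfides.

For material now, half cleavage may be enough. If both tag and protease carry His tags, remove the EDTA, pass the digest over nickel in about 20 mM imidazole and collect the flow-through. This works poorly for oligomers, because cut and uncut subunits stay together.

If extra residues are unacceptable, an N-terminal SUMO fusion cleaved with Ulp1 leaves a native terminus, although it also needs an accessible junction.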